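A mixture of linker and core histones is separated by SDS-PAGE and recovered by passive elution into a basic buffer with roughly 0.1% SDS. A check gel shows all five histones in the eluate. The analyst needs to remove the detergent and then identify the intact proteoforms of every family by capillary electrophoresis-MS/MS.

**1. Why is ordinary acetone precipitation a poor choice?**

It favors small H4, can leave no detectable H1, and can split signals into +98 Da satellites resembling proteoforms. Base-promoted acetone condensation is the likely source of these peaks. Neither cooling nor a shorter incubation reliably helps.

**2. What should the analyst do instead?**

Slowly add one-third volume of 100% (w/v) trichloroacetic acid (TCA), giving about 25%, which brings down H1 with the core histones. Incubate on ice for 30 minutes and pellet (10,000 × g, 10 minutes, 4 °C). Wash the now acidic pellet twice with 500 µL of ice-cold acetone (16,000 × g, 5 minutes, 4 °C). After 20 minutes of air-drying, take it up in 100 µL of LC-MS water and dry under vacuum. With the acetone gone, dissolve it in 50 mM ammonium acetate, pH 9.

**3. How should the outcome be verified?**

Supporting evidence is sparse, so compare a five-histone standard before and after processing. Spectra should keep H1 without gaining a +98 Da series. Measure each band's recovery on a gel and correct family ratios, because TCA favors H1 over H4.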